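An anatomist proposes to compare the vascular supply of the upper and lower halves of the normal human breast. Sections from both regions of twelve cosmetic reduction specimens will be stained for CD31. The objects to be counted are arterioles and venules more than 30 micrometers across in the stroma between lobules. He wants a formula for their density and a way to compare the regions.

Most people would count the CD31-outlined profiles and divide by the area searched. Whether that is sound depends on how a vessel becomes a count.

Let D be the true density of eligible profiles, A the area and f the fraction that the stain reveals. The expected count is N = f × D × A. The measured ratio between regions is therefore the true ratio multiplied by f upper / f lower.

Trouble arises when f falls below one, particularly if it falls unequally. This can happen inside normal lobules, where capillaries can stain for CD36 without detectable CD31. Experience differs across laboratories, so anyone counting those capillaries should check a few sections with a CD36 co-stain.

Here, however, only arterioles and venules between lobules are eligible. These larger vessels carry CD31 and largely lack CD36, so a second marker would add essentially nothing. With f close to one in both regions, the expression reduces to D = N/A, and the procedure follows.

1. Stain both regions from each specimen in the same run, with a control lacking primary antibody.
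2. Conceal the region labels and select fields systematically from a random start.
3. Outline the interlobular stroma in each field and sum its area to obtain A.
4. Count each CD31-lined arteriole or venule once if its shorter diameter exceeds 30 micrometers. Using the shorter diameter keeps obliquely cut small vessels from qualifying.
5. Apply one consistent rule to profiles crossing field edges, and calculate N/A for each region.
6. Take the logarithm of each specimen's upper-to-lower ratio, average the twelve values, and convert the mean and its confidence interval back to ratios.

The anatomist should proceed with CD31 alone and report the result as the density of larger interlobular vessels.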